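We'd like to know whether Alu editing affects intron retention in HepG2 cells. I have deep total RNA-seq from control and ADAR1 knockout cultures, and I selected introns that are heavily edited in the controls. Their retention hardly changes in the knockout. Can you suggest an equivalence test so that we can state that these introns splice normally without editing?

First establish that those introns lost their editing. ADAR2 can preserve a large part of Alu cluster editing after ADAR1 is gone, especially in introns. You may be comparing two edited conditions, which no equivalence test can repair.

The size of this effect differs among reports, so look at your own reads. Call clusters directly in the knockout and see whether editing-type transitions exceed C-to-T and G-to-A controls.

Next, sequence an ADAR1/ADAR2 double knockout. Measure E = G/(A+G) over the same well-covered clusters in all three lines, and keep those where the double knockout removes at least 85% of the control signal. For each, [E(control) − E(single)]/[E(control) − E(double)] shows what fraction of its editing your original experiment removed.

Then test retention in those introns between control and double knockout, using two one-sided tests with a margin chosen beforehand. Any difference could also reflect lost ADAR binding.

With only the present data, limit your conclusion to the effect of ADAR1 loss and report each intron's remaining editing.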